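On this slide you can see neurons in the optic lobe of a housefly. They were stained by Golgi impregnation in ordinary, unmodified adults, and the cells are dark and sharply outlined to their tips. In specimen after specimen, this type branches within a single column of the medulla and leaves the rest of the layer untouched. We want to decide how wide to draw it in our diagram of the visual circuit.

Most people would measure several well-stained cells and draw the typical width, and here they would be right. You should hesitate when all your examples come from one genetic driver line, since that driver might stunt every cell it labels. Then you would inspect known types in the line and seek the same shape independently. But these flies had no driver, and they finished growing before the stain touched them. So measure the arbors against the column boundaries, take the typical value, and draw the cell one column wide.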